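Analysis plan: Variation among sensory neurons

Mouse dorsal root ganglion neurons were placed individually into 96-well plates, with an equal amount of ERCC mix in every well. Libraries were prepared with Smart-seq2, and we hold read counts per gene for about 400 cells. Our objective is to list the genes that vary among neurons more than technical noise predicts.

We will fit variance = aμ + φμ² to the normalised spike-in counts, where μ is their mean, and test genes against that curve as usual, controlling false discoveries. Replacing the fit with a Poisson baseline is appropriate for droplet UMI data, where spike-ins can overstate the nearly Poisson noise of endogenous genes, although reports are mixed. Our plate libraries lack UMIs, so amplification noise remains in the counts and needs estimating. We will check the fit by inspecting residuals and comparing weakly expressed genes with spike-ins of similar abundance.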